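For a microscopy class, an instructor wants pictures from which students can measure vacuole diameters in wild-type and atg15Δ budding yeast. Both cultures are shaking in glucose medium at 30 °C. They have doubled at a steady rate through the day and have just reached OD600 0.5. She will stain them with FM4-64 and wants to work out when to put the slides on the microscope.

The customary 30 minute chase fails when dye delivery takes longer than that. FM4-64 lights up each membrane along its route from surface to endosome to vacuole, so a vacuolar image requires chase time ≥ delivery time. In early stationary phase, that means allowing about 3 hours for wild type and testing the slower atg15Δ separately. Steady doubling, however, places these cultures in log phase, where about half an hour satisfies the condition. She should therefore pulse, wash, chase both strains for 30 minutes, and photograph them as usual.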